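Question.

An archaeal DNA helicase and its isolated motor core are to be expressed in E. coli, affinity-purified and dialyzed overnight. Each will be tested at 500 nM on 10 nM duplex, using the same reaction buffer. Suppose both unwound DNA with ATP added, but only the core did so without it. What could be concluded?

Model answer. Heavy ATP contamination of the buffer is unlikely, since it would also drive the full-length enzyme, although a core may respond to lower levels than its parent.

However, the sample itself could contain the withheld input, and a self-supplied system appears indifferent to additions. Nitric oxide donors hardly affect snail neurons within ganglia, probably because neighbouring cells already provide the messenger. Here, nucleotide bound to the core would raise the blank and falsely suggest that ATP is dispensable.

Only unwinding without added ATP has been shown. A truncated RecA-like core can apparently retain enough nucleotide through overnight dialysis to work, even when its parent doesn't. The evidence is thin, so for this enzyme it is a suspicion. Compare the constructs' A260/A280, and if the core exceeds the clean value of about 0.6, dialyze to a plateau and retest. Restored ATP dependence would support carryover. Nucleases and passive melting come next if activity persists.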